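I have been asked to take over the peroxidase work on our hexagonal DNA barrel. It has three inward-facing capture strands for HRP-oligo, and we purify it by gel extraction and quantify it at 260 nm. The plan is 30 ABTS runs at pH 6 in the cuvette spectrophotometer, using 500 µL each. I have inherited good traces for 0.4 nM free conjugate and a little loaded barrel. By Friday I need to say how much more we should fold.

First I must measure how fast a mole of our barrels makes colour compared with a mole of free conjugate, in ABTS at pH 6. Everything else scales with that ratio, r.

I can't simply copy 0.4 nM. The absorbance counts vacant barrels too, and enclosure may change the enzyme's rate. Open tubes at pH 5 can fall about fivefold short with oPD and further with TMB, with the share due to vacancy unknown. Closed, well-filled cages can reach nearly ten times the free turnover with ABTS at pH 7.5. The evidence is mixed and the deciding difference is untested, so sharing a substrate with the cages promises me nothing.

I'll keep all three capture strands, since a lone one can give much less activity. In a microvolume cuvette, I'll try barrels at 0.04, 0.12, 0.4, 2, 4, 8 and 16 nM. My reference will be 0.4 nM conjugate plus empty barrels that cannot capture it, with identical path length, pH, salts and solvent.

I also need barrels without capture strands that have been mixed with HRP and gel-purified alongside. If they make colour, stray enzyme could be inflating my result.

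I'll subtract blanks, fit initial slopes and divide each by its concentration. The barrel value over the free value gives r. The inherited sample is only one loading, so I'll repeat this with small fresh ones.

The working concentration is then 0.4 nM / r, with occupancy already included. Thirty runs need (0.4 / r) × 500 × 30 / 1000, or 6 / r pmol. An r of 0.2 would mean 30 pmol, whereas an r of 3 would mean only 2 pmol. If r is low, I shouldn't expect more ABTS to fix it.

Finally, I'll check the colour at our planned reading time, add material for pilots and repeats, and divide by our gel recovery. That is Friday's number.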